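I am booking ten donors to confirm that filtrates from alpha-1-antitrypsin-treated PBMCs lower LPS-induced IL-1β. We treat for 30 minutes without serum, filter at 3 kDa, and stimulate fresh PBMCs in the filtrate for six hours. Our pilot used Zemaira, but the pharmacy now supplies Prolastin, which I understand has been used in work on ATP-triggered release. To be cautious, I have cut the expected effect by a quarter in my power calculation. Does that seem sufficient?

Suppression in this assay follows how much of the protein carries a free Cys232 thiol. That form is abundant in Zemaira, whose purification includes reduction, and scarce in Prolastin. Your planning value for Prolastin should therefore be roughly zero, and extra donors are unlikely to rescue it. ATP experiments offer no reassurance, since oxidized protein is the active form there.

Before booking anyone, buffer-exchange each lot and measure its thiols fluorimetrically. Calculate thiols per molecule as (sample thiol − blank thiol) / protein concentration, using 77 µM for 4 mg/ml.

Next, pilot the intended lot against your known active Zemaira within the same donors, at 4 mg/ml protein and 1 µg/ml LPS. Read filtrate thiols straight after filtration and secreted IL-1β at six hours. Filtrates from untreated cells, oxidized protein and protein without cells should all be inactive.

This comparison matters because no thiol cutoff is validated and the evidence comes from few donors. If Prolastin is inactive, retain it as a comparator, obtain thiol-rich material, and size the cohort from a pilot of that lot.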